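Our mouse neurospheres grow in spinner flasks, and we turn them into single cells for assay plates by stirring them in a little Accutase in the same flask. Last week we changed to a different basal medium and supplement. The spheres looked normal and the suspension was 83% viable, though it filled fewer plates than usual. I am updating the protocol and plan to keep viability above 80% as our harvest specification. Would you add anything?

I would add a recovery specification. Pluripotent aggregates can lose around half their cells to stirred dissociation following a medium change, yet pass your threshold, because ruptured cells vanish from the count. I don't know whether neurospheres do this, but you can find out with a spare flask in each medium.

1. Sample 3 mL while the spheres are evenly suspended, and note the remaining volume.
2. Digest the pelleted sample in 1 mL Accutase at 37°C for as long as you digest the flask. Flick occasionally, triturate at the end, and check that the spheres have dispersed.
3. Average triplicate counts, divide by three, and multiply by the remaining volume to predict the yield.
4. Harvest the flask and express its total as a percentage of that prediction. Base your limit on replicate flasks in the previous medium.

A deficit despite matched digestion implicates stirring, so test slower mixing or tube dissociation before trimming enzyme time. Finalize the protocol once recovery, expansion and sphere appearance remain steady across three flask-to-flask passages.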